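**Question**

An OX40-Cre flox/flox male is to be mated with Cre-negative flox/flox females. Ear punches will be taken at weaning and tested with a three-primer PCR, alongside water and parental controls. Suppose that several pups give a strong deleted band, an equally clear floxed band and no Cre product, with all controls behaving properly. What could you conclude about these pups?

**Model answer**

One band is being used to assign an identity, which is unsafe if something else can generate it. In Listeria typing, for example, different serotypes can share a PCR pattern. With OX40-Cre, the alternative source is the biopsy's own epidermis and hair follicles, where the driver recombines extensively. A strong deleted band from a Cre-positive mouse therefore need not mean germline deletion.

However, that explanation needs a Cre gene in the pup's keratinocytes, and these pups have none. The ordinary reading holds: they inherited a deleted allele, consistent with this driver's frequent recombination in the male germline. Record them as carrying one floxed and one deleted allele, and do not use them as flox/flox controls.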